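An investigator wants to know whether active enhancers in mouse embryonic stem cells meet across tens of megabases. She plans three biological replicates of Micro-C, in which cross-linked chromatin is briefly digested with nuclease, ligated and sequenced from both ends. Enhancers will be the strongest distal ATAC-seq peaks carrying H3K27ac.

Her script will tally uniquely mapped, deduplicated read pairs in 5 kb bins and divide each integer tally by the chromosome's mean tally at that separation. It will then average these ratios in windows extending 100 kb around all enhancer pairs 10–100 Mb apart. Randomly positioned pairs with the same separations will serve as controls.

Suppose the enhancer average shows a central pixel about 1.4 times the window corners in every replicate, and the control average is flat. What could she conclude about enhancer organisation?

A false peak that survives replication and leaves random controls flat would have to arise from something specific to enhancer bins. Read recovery is the obvious candidate. These bins were selected for exceptional accessibility, and brief nuclease digestion preferentially generates ligatable ends in open chromatin. Dividing by the mean at each separation corrects for distance, but nothing in the script corrects for each bin's visibility. Random positions have average visibility and cannot reveal the omission.

The bias multiplies across the two ends. Enhancer bins need only be recovered about 18% better than their flanks to produce a 1.4-fold centre, which is entirely plausible for the strongest ATAC-seq peaks. That would also produce a fainter cross, near 1.18, along the central row and column.

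She therefore cannot conclude that enhancers preferentially meet, since coverage alone could explain the whole signal. She should balance the matrices, recompute the distance expectation and repeat the pileup. She should also pair enhancers with distance-matched non-enhancer sites and test whether the centre exceeds the product of the two single-anchor enrichments. Only an excess surviving those checks would support preferential long-range contact.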